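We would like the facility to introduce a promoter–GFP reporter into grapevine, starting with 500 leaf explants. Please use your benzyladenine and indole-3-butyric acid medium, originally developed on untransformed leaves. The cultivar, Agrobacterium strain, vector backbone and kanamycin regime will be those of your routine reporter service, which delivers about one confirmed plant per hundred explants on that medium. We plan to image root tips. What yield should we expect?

Thank you for the details. Whenever a method was developed on untreated material, we ask whether its success extends to material that has been through the full process. With grapevine it sometimes doesn't, for reasons not understood. A cultivar may regenerate freely yet give no transgenic shoots until the auxin is changed, so a forecast resting solely on ordinary regeneration can be far too high.

Your forecast, however, rests on confirmed transgenic plants from the same cultivar, medium and selection. Some cultivars do transform on their usual medium, and this is evidently one, so a new auxin screen is unnecessary. Expect about five confirmed plants, give or take a few because the events are rare. We will run all 500 explants on the standard medium.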